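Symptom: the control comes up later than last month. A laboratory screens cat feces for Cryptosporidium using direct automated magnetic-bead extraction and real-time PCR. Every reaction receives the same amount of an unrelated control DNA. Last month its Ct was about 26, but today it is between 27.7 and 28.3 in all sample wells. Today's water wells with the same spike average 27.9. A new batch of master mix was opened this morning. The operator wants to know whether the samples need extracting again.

Keep the extracts and make the routine reagent and instrument checks.

A late control can signal inhibitors carried over from cat feces, which is common after direct bead extraction. In that case, the spike amplifies later with extract than with water on the same run, and washing the feces in 2:1 chloroform:methanol before lysis is worth testing.

Here the water wells are just as late, and they contain nothing from a cat. Extract Ct minus mean water Ct is at most 0.4 cycles, below the 1-cycle threshold for inhibition. The shift belongs to the run as a whole, and controls can drift by about two cycles between runs. Cleaning the feces would not correct it.

Confirm that the threshold and baseline settings match last month's. Check the age and dilution of the control stock, and compare the old and new master mix side by side if any remains. If the Cryptosporidium positive control and the blanks meet the laboratory's acceptance limits, report the results normally. Otherwise, fix the fault and repeat the PCR with the existing extracts.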